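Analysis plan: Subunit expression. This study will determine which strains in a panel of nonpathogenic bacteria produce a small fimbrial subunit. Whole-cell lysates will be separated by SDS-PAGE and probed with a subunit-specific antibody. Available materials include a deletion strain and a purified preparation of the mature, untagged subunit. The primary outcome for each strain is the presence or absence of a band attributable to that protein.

Band position will be judged against purified subunit mixed into deletion-strain lysate, beginning with the first gel. Lysate can slow a small protein, so requiring agreement with subunit in buffer could misclassify producing strains as negative.

Cultures will be matched for growth conditions and loaded at equal cell equivalents. The reference mixture will be made before sample buffer is added and adjusted to approximate the test signal. Neighbouring lanes will contain subunit alone, reference mixture, test lysate and deletion lysate alone.

A positive call requires a band near the expected mass that aligns with the reference mixture and is absent from deletion lysate. The lysate shift will be calculated as the migration distance of pure subunit minus that of spiked subunit. Because slowing is documented for only one protein and gel system, no value will be assumed, and alignment tolerance will come from replicate gels.

Equivocal lysates will be rerun with added subunit. One strengthened band will support identification, and a persistent doublet will prompt investigation of processing or degradation. Surface display will be assessed separately by antibody agglutination.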